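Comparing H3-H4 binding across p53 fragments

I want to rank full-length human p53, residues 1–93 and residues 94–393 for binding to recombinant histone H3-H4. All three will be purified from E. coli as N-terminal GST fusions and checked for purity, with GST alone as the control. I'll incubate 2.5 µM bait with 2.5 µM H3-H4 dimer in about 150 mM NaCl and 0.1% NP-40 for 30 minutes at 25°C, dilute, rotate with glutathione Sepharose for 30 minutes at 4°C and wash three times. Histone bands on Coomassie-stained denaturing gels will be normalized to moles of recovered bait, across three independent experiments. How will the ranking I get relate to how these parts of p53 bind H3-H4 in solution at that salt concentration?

A p53 molecule in this assay first spends half an hour at 25°C in near-physiological salt. Its core domain is only marginally stable at body temperature, but it should remain largely folded under these milder conditions and during the cold capture. Residues 1–93 are already disordered and have no fold to lose. H3-H4 remains folded, exchanging between dimers and tetramers. The partners therefore meet in suitable states, with enough time to bind.

The complex then experiences dilution, thirty minutes with beads and three washes. Any histone that lets go during washing may be lost, so recovery reflects retention as well as equilibrium affinity. Full-length p53 and residues 94–393 tetramerize, whereas residues 1–93 are paired only by GST. To reverse the ranking, these differences would have to outweigh the differences in binding surfaces. That is plausible for closely matched baits, but here the contrast is large. The strongly acidic N-terminus suits basic histones, while residues 94–393 carry a net positive charge. Both baits containing the acidic region are multivalent, and their high local concentration on the beads favours rebinding.

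The two DNA-binding baits could also arrive carrying bacterial nucleic acid, which would recruit histones indirectly and escape both a protein gel and the GST control. However, an H3-H4 dimer occupies a few tens of base pairs, so a strong false band would require nucleic acid at very roughly a tenth of the bait's mass or more. That would be obvious from A260/A280, which should be part of the purity check, and is unlikely in well-purified material.

The ranking should therefore broadly reflect binding in solution at this salt concentration, provided the washes keep the same salt. Full-length p53 and residues 1–93 will most likely bind clearly, with residues 94–393 weaker or near the GST background. The band ratios will not be affinity ratios, and a small gap between the two stronger baits should be treated as a tie.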